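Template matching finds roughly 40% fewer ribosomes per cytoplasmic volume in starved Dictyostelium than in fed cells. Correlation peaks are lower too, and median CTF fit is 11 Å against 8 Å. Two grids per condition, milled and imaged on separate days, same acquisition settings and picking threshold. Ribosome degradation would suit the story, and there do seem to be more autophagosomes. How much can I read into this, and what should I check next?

I wouldn't read much into it yet. Lower peaks and poorer CTF fits suggest thicker starved lamellae, and a fixed threshold then misses more ribosomes. Starvation could well reduce ribosome numbers, but condition is confounded with day, and more autophagosomes don't establish ribosome degradation.

First, plot ribosome density against measured thickness and CTF fit for every tomogram, marked by grid. If both conditions follow one trend, detection probably explains the gap. If it persists at matched quality, it becomes interesting. Exclude organelles and about 30–50 nm at each milled surface from both counts and volumes.

Next, inspect the score histograms for a true-particle peak sliding under your cutoff. Pick generously, clean by 3D classification, and check recall against blinded manual counts in a few subvolumes. Adding noise to fed data until they resemble the starved data gives a rough estimate of the loss from quality alone. Check handedness and pixel size for each session too, since either error lowers scores.

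For the repeat, use at least three independent cultures, milling and imaging both conditions in the same sessions at 150–200 nm, and treat cultures as the replicates. Measure rRNA per cell with a spike-in, alongside cell volume, since starving cells shrink. If the loss holds up, an atg1 knockout would test whether it depends on autophagy.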